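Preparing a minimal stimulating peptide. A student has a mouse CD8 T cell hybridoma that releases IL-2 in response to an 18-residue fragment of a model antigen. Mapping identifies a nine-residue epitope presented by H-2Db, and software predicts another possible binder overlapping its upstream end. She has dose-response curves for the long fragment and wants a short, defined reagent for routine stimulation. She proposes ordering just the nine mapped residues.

Such curves arise when the long fragment is trimmed by proteases and its products bind MHC molecules for T cells to recognize. With class II molecules, the groove is open, and keeping four native residues before the core can preserve severalfold potency. H-2Db, however, is a class I molecule. Its groove is closed at both ends and normally holds the peptide's own termini, so there is no protruding flank to preserve. The student should order the exact nine-residue peptide with free termini and titrate it as usual to choose a working dose.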